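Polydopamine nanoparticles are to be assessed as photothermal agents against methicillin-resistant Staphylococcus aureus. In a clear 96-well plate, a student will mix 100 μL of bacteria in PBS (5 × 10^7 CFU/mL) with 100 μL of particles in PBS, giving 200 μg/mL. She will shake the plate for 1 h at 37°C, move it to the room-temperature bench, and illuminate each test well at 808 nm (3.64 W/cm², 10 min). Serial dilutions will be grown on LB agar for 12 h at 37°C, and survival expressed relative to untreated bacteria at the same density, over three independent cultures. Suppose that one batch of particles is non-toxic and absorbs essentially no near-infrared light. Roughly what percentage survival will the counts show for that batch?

With particles that neither absorb nor poison, any killing would have to come from the illumination or handling. The main candidate is direct heating of the buffer. A well of about 0.32 cm² receives roughly 1.2 W, and 200 μL forms a layer about 0.6 cm deep. Water absorbs only around 2% per centimetre at 808 nm, so it takes up roughly 14 mW, or 8 to 9 J over ten minutes. With a heat capacity of 0.84 J/K, the sample would warm by about 10°C with no heat loss, and realistically by only a few degrees. Clear polystyrene adds little absorption. Since the plate is also cooling from 37°C on the bench, it should stay well below the roughly 50°C or more needed to kill S. aureus within minutes.

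Direct light damage is also unlikely to matter. Although the dose is about 2,200 J/cm², the bacterial pigments and porphyrins absorb very little at 808 nm, and no effective photosensitiser has been added. Time in PBS is well tolerated and is shared with the untreated reference.

The counts for this batch should therefore show roughly 100% survival, within ordinary dilution and plating scatter of perhaps 10 to 20%.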